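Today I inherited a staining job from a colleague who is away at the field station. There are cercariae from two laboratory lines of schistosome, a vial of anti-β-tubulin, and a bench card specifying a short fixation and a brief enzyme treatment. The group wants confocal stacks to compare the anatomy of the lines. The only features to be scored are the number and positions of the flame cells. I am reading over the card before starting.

The enzyme is Proteinase K, so I should consider what it could cost me. It causes trouble when nerves are the target, because it impairs synapsin staining and often wipes out neural tubulin labeling. For nerves I would drop it, and for synapsin I would use a long fixation followed by SDS. But we are scoring only flame cells. Their cilia stay bright after a brief digest, and selective labeling of them with anti-β-tubulin is a job that benefits from protease. The card is right for this purpose.

I will fix both lines in 4% formaldehyde for 20–25 minutes and rinse in PBSTx, which is PBS plus 0.3% Triton X-100. Next comes 5 minutes in 2 µg/mL Proteinase K with 0.5% SDS in PBSTx, followed by a 10-minute post-fix in 4% formaldehyde. After that I can rinse, block and apply the antibodies as usual. I will run the two tubes together with identical timing, image through the full depth of each animal, and start counting.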